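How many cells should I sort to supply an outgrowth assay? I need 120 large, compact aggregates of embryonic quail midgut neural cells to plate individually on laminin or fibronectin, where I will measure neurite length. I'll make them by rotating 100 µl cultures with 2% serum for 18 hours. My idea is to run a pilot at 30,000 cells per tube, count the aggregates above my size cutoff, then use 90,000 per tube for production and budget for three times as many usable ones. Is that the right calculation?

Scale up the number of tubes and leave the cells per tube alone. Your pilot is at 0.3 million cells/ml, within the 0.17–0.5 million range where diameter is approximately stable. Production would be at 0.9 million, and at 0.67–1.0 million these cells make many more aggregates of smaller size. You could have plenty in total and still have too few above your cutoff. Lowering the cutoff would change the starting material for your outgrowth assay.

Here is how to get a usable budget.

1. Fix the acceptable diameter range in advance.

2. Run triplicate pilot tubes with 30,000 cells in 100 µl, using the sorting gates, rotation speed and duration intended for production. Each of these affects size.

3. Image the entire contents of each tube and count the compact aggregates that qualify.

4. Divide 120 by the average usable count per tube, round up, and add spare tubes for handling losses.

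5. Multiply that number of tubes by 30,000. This is how many viable cells you need after sorting.

6. Prepare the production tubes exactly like the pilot, and allocate qualifying aggregates randomly between the two coatings.

If too few reach your cutoff, repeat the pilot with a longer incubation, up to 48 hours. The average diameter will increase, but so will the spread, so recount the usable ones and keep that duration for production.

Should smaller aggregates turn out to be acceptable, compare triplicates at 0.3 and 0.9 million cells/ml from a single preparation. Apply a live/dead stain at harvest, size and count all compact aggregates, and score loose clusters and free cells separately. If only size suffers, you can use the dense cultures, but dilute if a greater share of cells dies or stays outside aggregates. Total aggregate number probably rises more than threefold, though that assumes similar incorporation and packing, so budget from direct counts.

For the large aggregates you want, book enough sorting time to fill every tube at 30,000 cells.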